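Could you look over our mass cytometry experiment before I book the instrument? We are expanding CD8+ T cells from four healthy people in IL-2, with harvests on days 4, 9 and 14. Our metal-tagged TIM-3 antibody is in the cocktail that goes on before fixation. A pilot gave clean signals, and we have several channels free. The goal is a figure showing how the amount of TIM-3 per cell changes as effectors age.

Add a total TIM-3 measurement before you book. Your cocktail sees only the cell exterior, whatever the detector. Aging effectors can retain so much TIM-3 internally that your curve could slope down while their content goes up.

After viability and CD8 labeling, halve each sample. Stain both halves with saturating anti-TIM-3 on ice for 30 minutes and wash. Fix for about 15 minutes in 2% paraformaldehyde, wash, permeabilize, and block with serum. Restain one half for 30 minutes with the same metal conjugate, leaving the other in buffer. Using one tag avoids differences in channel sensitivity. Wash twice and continue with your normal intercalation.

Beforehand, confirm that the epitope survives and titrate the restain on unstimulated Jurkat cells. Subtract matched metal-minus-one backgrounds from untransformed medians, then plot surface and total curves separately, each divided by that person's day 4 value.

The total curve answers your question. Since the biological evidence is sparse and this assay is an adaptation, check that curve against immunoblots from each harvest.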